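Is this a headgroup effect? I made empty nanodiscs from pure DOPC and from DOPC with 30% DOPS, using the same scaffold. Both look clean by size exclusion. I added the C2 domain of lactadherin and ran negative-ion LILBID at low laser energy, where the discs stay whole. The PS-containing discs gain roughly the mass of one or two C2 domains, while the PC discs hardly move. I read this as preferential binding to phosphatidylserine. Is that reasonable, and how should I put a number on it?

Yes, that is the right reading, and an ordinary mass-shift analysis will do.

Headgroup reasoning goes wrong in nanodisc LILBID when you break the discs and ask how many lipids remain on a scaffold monomer. In that setting, dioleoyl PS and PC give about the same count, perhaps because the scaffold lies mainly against the tails. Your discs stay whole, however, and the added mass is a protein binding to their surface. Lactadherin C2 recognizes the PS headgroup, so a preference is exactly what you should expect.

Here is how to quantify it.

1. Record each kind of disc with and without C2, keeping the buffer, disc concentration and gentle laser setting the same. Measure C2 alone to get the mass of your construct.
2. Check that free scaffold signal stays low after adding C2. This confirms that you are still comparing intact particles.
3. Assign charge states, convert to mass and find the centroid of the entire disc distribution, including any discs with nothing bound.
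4. Calculate the mean number bound as (centroid with C2 − centroid without C2) / C2 mass. Use each lipid composition's own baseline. If separate occupancy peaks resolve, check that their spacing matches one domain.
5. Repeat over a range of C2 concentrations with independent disc preparations, and plot mean occupancy against concentration. The pure PC discs indicate how much association is nonspecific.
6. Report the PS-dependent increase along with its variation between replicates.

Some complexes may come apart during desorption, so describe the values as apparent occupancies. If you need a dissociation constant, confirm it with a binding assay in solution. For the question you asked, your matched chains and scaffold leave the headgroup as the relevant difference, and you can go ahead with that interpretation.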